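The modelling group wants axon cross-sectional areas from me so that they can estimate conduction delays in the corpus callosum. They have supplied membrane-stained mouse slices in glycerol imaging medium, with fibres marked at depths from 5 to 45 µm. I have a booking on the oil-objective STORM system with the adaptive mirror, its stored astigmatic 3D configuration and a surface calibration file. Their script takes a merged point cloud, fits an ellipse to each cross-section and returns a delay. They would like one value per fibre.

Every delay will depend on the axial width of an ellipse, so I must secure z first. Deep in these slices, higher-order spherical aberration will outlast the mirror correction and reduce spot ellipticity. With the stored configuration, deep axons could look squashed, and the script would report them as thinner and slower. Refitting the calibration would only exchange that compression for scatter.

I therefore need astigmatism that rises with depth. I will simulate point spread functions from 5 to 45 µm with our indices and aperture, refocusing and removing just the modes we correct. After fitting trial spots with our software, I will list the amplitude at each depth that reproduces the surface curve of wx − wy against z. Each fibre gets its listed amplitude after mirror optimization.

Before exporting, I will correct drift and focal shift, then look for hollow profiles that agree between overlapping planes. Even that does not establish absolute diameters, so I will tell the modellers that the areas need an independent check, such as electron microscopy.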